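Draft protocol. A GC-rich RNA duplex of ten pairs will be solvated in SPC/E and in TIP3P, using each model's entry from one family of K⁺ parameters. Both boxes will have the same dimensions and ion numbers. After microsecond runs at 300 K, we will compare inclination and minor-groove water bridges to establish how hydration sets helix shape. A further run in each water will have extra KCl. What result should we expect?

Comments. One family name here covers two sets of values. When a supporting component is retuned for each condition, its effects become inseparable from those of the condition under test.

Expect inclination to be higher in SPC/E, perhaps by a degree, though the evidence is slim. Its K⁺ binds more in the major groove and at phosphates, so the draft would probably credit bridges with a shift caused mainly by ions. Extra salt won't settle this. It may raise inclination modestly in both waters, but each water still carries its own ion parameters, so the two causes remain confounded.

Equal concentrations do not ensure equal binding, so test the ions before making any claim about hydration:

1. Add SPC/E with TIP3P ions and TIP3P with SPC/E ions as diagnostic runs, matching boxes and ion numbers.
2. Average inclination over the six inner pairs, with replicates to establish the noise.
3. Find the change caused by exchanging ions in each water, always as SPC/E set minus TIP3P set. Average the two, and subtract this from the original gap to estimate water's share.
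4. Count cations by distance to the nearest RNA atom, cutting at the minima near 3.5 and 6.3 Å, and check that binding and inclination both track the ion set.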